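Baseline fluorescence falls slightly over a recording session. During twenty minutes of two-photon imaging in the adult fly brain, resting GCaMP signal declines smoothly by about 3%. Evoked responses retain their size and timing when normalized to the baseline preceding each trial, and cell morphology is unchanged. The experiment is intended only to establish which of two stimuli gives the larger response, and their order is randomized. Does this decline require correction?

No. A smooth 3% decline over twenty minutes is small and most likely reflects mild photobleaching. Normalizing each trial to its preceding baseline already accounts for it, and randomizing the order keeps any remaining drift from systematically favoring either stimulus. Stable responses and unchanged morphology also suggest a healthy preparation.

Keep your current settings, calculate ΔF/F per trial, and compare the two stimuli within each fly, using flies as your replicates. A sentence in the methods noting the decline and the normalization is enough.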